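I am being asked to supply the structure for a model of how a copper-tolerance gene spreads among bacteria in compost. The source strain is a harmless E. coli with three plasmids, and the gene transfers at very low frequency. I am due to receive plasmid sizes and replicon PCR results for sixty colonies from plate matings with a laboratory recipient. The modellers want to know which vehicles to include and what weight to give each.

The model can only contain routes that the matings reveal, and sixty colonies from one recipient could all miss a vehicle that dominates in another. With one Salmonella IncA/C–IncX1 donor, the main product is an apparent fusion, a helper carrying the gene, or the original replicon, depending on the recipient. Other plasmid families are an open question and labs report mixed results, so I need to check ours.

Before handing over a structure, I'll request independent donor cultures, each shared among several recipients. Four matings per recipient is workable. I'll tabulate product type against both strain and culture.

If the types cluster by culture, I need more independent matings. If they cluster by strain, each strain gets its own list of vehicles. If all strains agree, I still can't speak for untested compost bacteria.

The weights are a separate problem, because shares of selected colonies aren't natural transfer rates. I'll give the modellers every vehicle recovered, listed by recipient, and mark the compost weights as unknown.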